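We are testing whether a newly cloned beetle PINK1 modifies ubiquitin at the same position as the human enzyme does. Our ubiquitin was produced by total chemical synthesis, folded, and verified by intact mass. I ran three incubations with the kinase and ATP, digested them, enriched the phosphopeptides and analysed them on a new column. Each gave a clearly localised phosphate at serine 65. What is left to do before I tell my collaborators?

Substrates grown in bacteria can yield occasional phosphosites without any added kinase, so their sites count only if they climb consistently above replicated ATP-only controls. The extent varies among labs and should be checked whenever you use expressed protein. Your ubiquitin is synthetic, though, so no host could have phosphorylated it or left a kinase in it, and the new column held no earlier samples. Inspect the spectra as you normally would, confirm the residue numbering, and tell your collaborators that the beetle kinase preparation phosphorylates serine 65 in vitro.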